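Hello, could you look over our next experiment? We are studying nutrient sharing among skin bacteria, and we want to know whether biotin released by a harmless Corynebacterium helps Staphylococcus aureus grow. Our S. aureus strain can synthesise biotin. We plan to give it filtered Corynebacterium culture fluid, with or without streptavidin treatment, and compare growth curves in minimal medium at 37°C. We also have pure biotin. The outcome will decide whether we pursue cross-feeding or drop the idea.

First establish a temperature where pure biotin helps. At 37°C your strain's own synthesis may suffice, so you could wrongly dismiss cross-feeding.

Compare zero and 4 nM biotin in depleted medium at 30°C for about 40 hours, using washed, heavily diluted cells. Doubling time is ln2/slope from exponential-phase ln(blank-corrected OD) against time. Supplementation may shorten it by about a third, but labs report mixed results, so confirm this yourself and try another temperature if necessary.

Then test your filtrates at the responsive temperature, adding biotin back to a treated sample as a control.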